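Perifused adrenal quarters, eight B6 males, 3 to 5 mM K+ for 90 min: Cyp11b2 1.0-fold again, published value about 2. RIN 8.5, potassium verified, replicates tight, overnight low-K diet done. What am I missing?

My best bet is that you need females. This stimulus roughly doubles Cyp11b2 in female B6 fragments, but male fragments appear unresponsive, for unknown reasons. Repeat the protocol unchanged with about six eight-week-old females, with males alongside to confirm.

If females also stay flat, or you must use males:

1. Check whether the tissue responded, using perifusate aldosterone and Nr4a1 or Nr4a2 in your cDNA. If they rise, try intronic Cyp11b2 primers on DNase-treated RNA, or extend to four hours.
2. If they are flat, try 10 mM potassium and 10 nM angiotensin II separately, keeping females as positive controls. If both fail, check oxygenation, chamber temperature and calcium.
3. Match the original protocol's substrain, diet and equilibration time. Overnight on chow below 0.02% potassium should suffice for females.

Pair treatments within each mouse, and use Dab2 to check glomerulosa content.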